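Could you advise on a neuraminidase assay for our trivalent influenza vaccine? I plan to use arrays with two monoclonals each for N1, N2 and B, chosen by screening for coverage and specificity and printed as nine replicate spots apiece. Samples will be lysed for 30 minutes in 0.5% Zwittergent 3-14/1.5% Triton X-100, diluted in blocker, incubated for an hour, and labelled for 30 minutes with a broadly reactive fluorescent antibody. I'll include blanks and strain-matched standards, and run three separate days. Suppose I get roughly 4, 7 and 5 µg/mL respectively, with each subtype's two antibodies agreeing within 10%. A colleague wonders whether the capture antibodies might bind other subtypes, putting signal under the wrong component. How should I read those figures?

Suppose these figures proved wrong despite clean blanks, good curves and three consistent days. I would look first for something that happens only in the mixture. The detection antibody is broadly reactive, so subtype assignment rests on capture, and an N1 spot that caught N2 would report it as N1.

How much would that take? To inflate a true N1 value of 3 µg/mL to 4, the spots would have to register roughly 14% of the N2, or 8% of N2 and B together. Both N1 antibodies would also have to do so to a similar degree, or they would disagree. These antibodies were screened for specificity, and N1, N2 and B neuraminidases are antigenically distant. Two related clones could share a flaw, but substantial, matching cross-reactivity that escaped screening is unlikely. Leakage of a percent or two would barely change the figures.

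The other route I can imagine is mixed aggregates. A perfectly specific antibody could capture N1 with N2 attached through their membrane anchors, and both capture antibodies would then agree on an inflated value. Single-strain standards would not reveal that. However, the half-hour lysis in Zwittergent and Triton is well suited to dispersing such associations, and the strains are normally grown and inactivated separately, so mixed tetramers or crosslinked mixtures are not expected. I see no reason to think enough aggregates survive to matter.

I would read the results as about 4 µg/mL N1, 7 µg/mL N2 and 5 µg/mL B neuraminidase, measured as antibody-reactive protein relative to the strain-matched standards. Unequal amounts are unsurprising, since vaccines are normally formulated by haemagglutinin content. If the standards are run singly, their off-subtype spots will give your colleague a direct measure of cross-binding at no extra cost, and I would expect them to be near background.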